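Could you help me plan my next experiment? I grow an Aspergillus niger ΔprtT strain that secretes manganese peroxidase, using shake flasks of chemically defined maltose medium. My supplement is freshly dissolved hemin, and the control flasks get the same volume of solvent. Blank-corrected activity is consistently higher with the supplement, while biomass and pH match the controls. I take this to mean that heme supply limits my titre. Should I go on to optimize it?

Yes, go ahead. That reading is doubtful when the boost comes from hemoglobin, because heme-free soy or skim milk can reproduce its effect, even in ΔprtT strains where albumin does little. You added hemin alone, so no added protein can explain your gain, and your controls cover solvent, growth and pH.

Run a hemin dose series, sample daily for four days, and adopt the lowest dose that gives full activity. Engineering heme supply is then a reasonable next step. Responses to hemin differ between laboratories, so confirm the dose in fresh cultures.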